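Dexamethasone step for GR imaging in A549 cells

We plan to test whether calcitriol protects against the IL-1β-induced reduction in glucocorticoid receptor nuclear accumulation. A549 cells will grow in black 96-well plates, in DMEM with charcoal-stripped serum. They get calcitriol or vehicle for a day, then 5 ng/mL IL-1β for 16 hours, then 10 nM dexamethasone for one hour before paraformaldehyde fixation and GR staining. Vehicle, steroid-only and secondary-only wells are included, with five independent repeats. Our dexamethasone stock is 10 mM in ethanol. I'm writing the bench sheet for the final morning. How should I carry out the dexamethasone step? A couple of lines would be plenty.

The main choice is whether to replace the medium or add to it. A medium change would deliver the steroid, but it would also wash out the IL-1β and calcitriol unless you made up each combination afresh, and it would give the cells new serum and a temperature shift just before you read a fast signalling response. A small addition to the existing medium avoids all that and is less work.

Ethanol can affect cells in its own right, but going from 10 mM to 10 nM is a millionfold dilution, leaving 0.0001%. That is far too little to matter, and your vehicle wells cover it anyway. The diluent could also bring in something unwanted, since ordinary serum contains glucocorticoids, but using the stripped-serum medium you already have settles that. Dexamethasone is comfortably soluble at the intermediate concentrations needed, so fresh dilutions in ordinary tubes are fine.

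Could the addition itself distort the comparison? It dilutes the pretreatments by a tenth for the last hour, which is trivial after 16 hours of cytokine and applies to every well. Timing is similarly forgiving, because nuclear accumulation should be near its plateau by an hour, and a minute or two across the plate is unlikely to resemble protection by calcitriol. I'm confident a standard spike will do the job.

Assuming 100 µL per well, I'd put this on the sheet: "Dilute 10 mM dexamethasone 1:100, then 1:100 again, then 1:10 in warm stripped-serum DMEM, mixing at each step, to give 100 nM. Without removing any medium, add 11 µL per well (10 nM final), giving no-steroid wells 11 µL of identically diluted ethanol. Return to 37°C for 60 minutes, then fix with paraformaldehyde in the order of addition."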